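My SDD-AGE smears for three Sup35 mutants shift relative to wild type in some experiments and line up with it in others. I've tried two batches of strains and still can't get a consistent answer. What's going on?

My best bet is that any real shift is small enough for gel and sample variation to mask or mimic it. Smears move with loading, lysate handling and uneven running. Load equal protein, alternate mutant and wild-type lanes, and fix the SDS treatment at 2% for 10 minutes at room temperature. Run 1.5% agarose with 0.1% SDS slowly in the cold.

Next comes growth state, because Sup35 polymer size changes as cultures age. Harvest everything at the same density, around OD600 0.6 to 0.8, and lyse cold with protease inhibitors.

The third possibility is that your isolates carry different [PSI+] variants, since mutations can favor new ones. Restreak on 1/4 YPD, check color, and freeze several clones of each. If the mutants are on plasmids, copy number can vary too, so check Sup35 levels in boiled samples.

To separate these, take your most erratic mutant and wild type, grow three clones of each in duplicate, and run the same lysates on two gels with weak and strong [PSI+] controls. Disagreement between gels points to electrophoresis, between duplicate cultures to growth or lysis, and between clones to the strains. Compare lane profile medians from unsaturated exposures.

If the shift stays within the wild-type scatter, report no resolvable difference. If clones differ, cytoduce one variant into cured versions of each strain and compare several isolates.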